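Yeast splicing reporters are built to reveal faulty splicing through growth. According to my reading, though, cells get by on very little product, so with a middling reporter both mutant and normal strains grow, despite clearly different blots. Once an output's modest requirement is met, it stops distinguishing levels of activity.

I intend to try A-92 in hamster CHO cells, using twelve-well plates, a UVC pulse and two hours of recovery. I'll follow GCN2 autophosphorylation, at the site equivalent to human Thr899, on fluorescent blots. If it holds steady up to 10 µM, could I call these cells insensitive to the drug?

My verdict would rest on one output whose requirement might be equally modest. The band could persist as growth does, while phosphorylation of the substrate eIF2α falls like the reporter protein. That mechanism is only a guess, but I might label responsive cells resistant.

A-92 can block eIF2α phosphorylation in human U2OS cells without much altering autophosphorylation. The evidence from other labs is mixed, so CHO needs its own test. I'll measure phospho-Ser51 over total eIF2α with vehicle and twofold doses spanning 1.25 to 20 µM, plus and minus UVC, as excess drug can raise it. The dose I want is the lowest that cancels the stress response and leaves unstressed cells undisturbed.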